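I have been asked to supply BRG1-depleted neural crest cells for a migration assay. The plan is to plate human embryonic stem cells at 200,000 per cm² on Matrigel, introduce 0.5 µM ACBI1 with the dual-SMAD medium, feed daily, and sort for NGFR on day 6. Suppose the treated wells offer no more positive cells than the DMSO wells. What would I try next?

Before touching the dose, I should look at the order of events. The removal of a regulator and the signal for a fate choice begin together. Even a quick removal may then come too late, because the last of the protein can still work for a while, or because its effects outlast it.

Here the cells would probably set off towards ordinary neuroectoderm with BRG1's influence intact. By day 6 a blot could show excellent depletion, and I would abandon a workable source of cells, believing that BRG1 loss makes no crest. Longer dosing is no answer, since a day 0 start leaves NGFR at control levels even on day 9.

So my next run starts ACBI1 24 hours before induction, at 0.5 µM in pluripotency medium. On day 0 I will check spare wells for BRG1 loss and retained OCT4 and NANOG, then continue with fresh compound daily. I should plan for roughly a tenth of the cells becoming crest, though our line may differ. To find which days matter, I will shift the start across days 0 to 3 in one series, and in another keep the day −1 start while washing out on days 0 to 3.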